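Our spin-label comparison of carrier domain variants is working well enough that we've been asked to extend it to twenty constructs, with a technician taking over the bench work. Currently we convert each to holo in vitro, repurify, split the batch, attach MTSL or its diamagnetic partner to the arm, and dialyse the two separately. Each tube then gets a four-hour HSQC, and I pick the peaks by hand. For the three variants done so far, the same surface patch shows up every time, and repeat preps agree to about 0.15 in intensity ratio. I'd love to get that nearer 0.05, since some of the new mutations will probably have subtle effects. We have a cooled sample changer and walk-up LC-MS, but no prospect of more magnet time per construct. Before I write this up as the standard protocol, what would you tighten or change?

I'd stop splitting the batch, since separate labelling and dialysis probably cause much of your scatter. Also, if your partner is ATSL, it may make the arm stick in two states, splitting reference peaks and inflating ratios. Label everything with MTSL, record, reduce in the same tube and record again, using the same magnet time.

1. Require at least 95% holo conversion and labelling by LC-MS, and remove free label.
2. Add five equivalents of fresh, pH-matched ascorbate in under 1% of the volume. Establish the reduction time once, and let samples wait in the changer.
3. Keep acquisition and processing identical, transfer one master peak list automatically, and normalise to distant residues.
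4. Aim for signal-to-noise above 40, since noise alone contributes nearly 0.05 at 30.
5. Overlay every reference, old ones included, on holo. Reject any with doubled peaks, even if the mass is clean.

First, validate this on three preps of one existing variant. Keep the diamagnetic partner for constructs that ascorbate perturbs, provided it passes step 5.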